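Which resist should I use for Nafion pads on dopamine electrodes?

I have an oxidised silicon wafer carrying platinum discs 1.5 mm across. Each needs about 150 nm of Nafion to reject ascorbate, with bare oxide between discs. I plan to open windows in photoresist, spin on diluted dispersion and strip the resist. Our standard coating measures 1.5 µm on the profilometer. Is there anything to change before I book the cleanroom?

Change to 15–20 µm of a resist such as AZ 4620. Your tenfold margin counts only the dry film, but Nafion arrives as a liquid. Wet thickness is roughly dry thickness divided by solids volume fraction, so 150 nm at 0.3% means about 50 µm. A low step stays submerged until late in drying, encouraging a sheet that can tear or take pads with it. Tall walls emerge while the liquid can still separate into individual wells.

Mix one part 5% dispersion with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure for 20 minutes at 120 °C in a convection oven. Establish the stripping solvent, soak and agitation on a coupon carrying your smallest pads. Measure thickness inside the pads, profile their rims, and count missing or bridged ones. If you see bridging, deposit less Nafion before trying thinner resist.

This advice rests on one laboratory's experience at millimetre scale and above. Thin resist is not proven to fail, and the minimum workable thickness is unknown.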